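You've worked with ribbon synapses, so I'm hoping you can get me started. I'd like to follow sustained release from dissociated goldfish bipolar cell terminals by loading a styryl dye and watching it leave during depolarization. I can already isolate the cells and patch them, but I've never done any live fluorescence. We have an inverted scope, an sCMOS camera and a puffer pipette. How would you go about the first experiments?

I'd start with FM1-43 on unpatched cells, loading and unloading with high potassium, and add the patch pipette once that works. Plate onto clean coverslip glass and choose large, firmly attached terminals. Use a 40x or 60x oil objective, excitation around 470 nm and a long-pass emission filter, since a narrow GFP filter discards much of the signal.

Take an unstained image, then apply about 5 µM dye for one to two minutes in Ringer containing 50 mM potassium, replacing sodium, and 2.5 mM calcium. Leave the dye on for another minute in normal potassium to catch late endocytosis. Wash for five to ten minutes in nominally calcium-free Ringer, because these cells can depolarize spontaneously and lose their load. The bright outline should fade, leaving a fluorescent terminal interior.

Restore calcium just before recording. Start with 2 by 2 binning, 50 to 100 ms exposures and one frame per second, using the dimmest light that gives a clear image and shuttering between frames. Record 20 seconds of baseline, then puff high potassium for 30 to 60 seconds from about 50 µm away, with the bath flowing. Measure the whole terminal, subtract nearby background and normalize to baseline. Expect a gradual, partial decline.

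Run an unstimulated trial to measure bleaching, a normal Ringer puff to reveal movement, and a calcium-free potassium puff, which should give little loss. If loading is weak, check that the cells still have good calcium currents. If background is high, add a brief rinse with the dye scavenger ADVASEP-7 at 1 mM. Practise focusing on a spare cell and find the others by transmitted light, since too much excitation is the easiest beginner's mistake.

For controlled depolarization, move to perforated patch and step from about -60 to -20 mV, as whole-cell recording lets release run down. Capacitance is better for the first fast burst, which destaining won't resolve, though during sustained release it reports exocytosis minus endocytosis.

Destaining can underestimate release if membrane is retrieved before its dye escapes, even with the bath flowing. This may not matter in bipolar terminals, so check before quoting rates by adding 1 mM ADVASEP-7 to both bath and puffer throughout the recording. If destaining speeds up, keep it in, and confirm that FM2-10, which leaves membranes more readily, destains no faster under the same conditions.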